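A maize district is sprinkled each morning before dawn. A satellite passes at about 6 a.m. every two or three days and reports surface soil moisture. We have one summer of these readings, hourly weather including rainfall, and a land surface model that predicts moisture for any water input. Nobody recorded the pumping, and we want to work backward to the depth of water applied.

The usual fit assumes constant application, yet pulses can leave modeled soil wetter even in the daily mean. Write mean overpass moisture as θ(I, schedule) for total I, with slope S = Δθ/ΔI. Fitting forces θ(Î, constant) = θ(I, morning). Linearizing gives

Î − I ≈ [θ(I, morning) − θ(I, constant)]/S.

Because S is small, 0.01 cm³/cm³ can mean 20% or more, and totals can swell by half while correlation stays excellent. Therefore simulate the real watering hours, which removes the numerator. Findings differ between labs, so evaluate this expression with your own model.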